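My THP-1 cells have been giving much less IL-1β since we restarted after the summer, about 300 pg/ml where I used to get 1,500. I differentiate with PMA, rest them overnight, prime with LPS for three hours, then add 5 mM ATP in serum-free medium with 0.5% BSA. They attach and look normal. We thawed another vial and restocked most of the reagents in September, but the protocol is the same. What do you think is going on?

My best bet is a restocked reagent, starting with the BSA. Grades and lots differ in fatty acids and endotoxin, which can shift IL-1β release. Next come weaker LPS and degraded or unneutralised ATP, then the new thaw.

On one plate, compare current BSA, old BSA if available, and none, each with fresh ATP at pH 7.4 or 10 µM nigericin. Measure TNF after priming too.

Recovery on changing or omitting BSA means you should switch lots. Low TNF points to priming, so titrate or replace the LPS. If only nigericin works, suspect the ATP or the cells' P2X7 response.

If everything stays low, check the ELISA standard, test for mycoplasma and thaw an earlier vial, allowing two weeks' recovery.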